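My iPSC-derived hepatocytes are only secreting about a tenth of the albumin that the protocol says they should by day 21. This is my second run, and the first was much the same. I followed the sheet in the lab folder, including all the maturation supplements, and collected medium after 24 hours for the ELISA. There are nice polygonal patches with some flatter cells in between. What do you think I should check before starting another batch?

Check what fraction of the cells are hepatocytes. Those flatter cells suggest mixed differentiation, so good patches may be secreting normally. Stain this batch for albumin, HNF4A and AFP, then calculate secretion per albumin-positive cell.

- Few positive cells usually means weak endoderm induction. Titrate seeding density and CHIR, if used, with fresh activin, aiming for over 80% CXCR4/SOX17-positive cells before continuing.
- Strong AFP with weak albumin suggests immaturity. Try another week with fresh oncostatin M and dexamethasone.
- Widespread, bright albumin points to the measurement. Check the human albumin standard, sample dilutions, collection volume and units.

Also compare the lab sheet with the original paper for copying errors and the cell line used. Lines can differ tenfold, so if everything checks out, run a proven one alongside yours.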